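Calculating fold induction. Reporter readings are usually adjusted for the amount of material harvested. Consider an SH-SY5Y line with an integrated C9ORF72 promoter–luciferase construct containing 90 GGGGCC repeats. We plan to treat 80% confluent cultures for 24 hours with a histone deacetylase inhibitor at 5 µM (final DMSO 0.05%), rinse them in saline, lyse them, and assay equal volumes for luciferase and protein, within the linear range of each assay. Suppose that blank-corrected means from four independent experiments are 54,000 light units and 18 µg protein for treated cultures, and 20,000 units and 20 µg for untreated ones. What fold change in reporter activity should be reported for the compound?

I'll start by putting both readings on the same footing. The treated cultures give 54,000 light units for 18 µg, or 3,000 units per µg, while the untreated cultures give 20,000 for 20 µg, or 1,000 units per µg. The raw light ratio is 2.7, and adjusting for protein raises it to 3.0.

I notice that the comparison is with untreated cultures, so the DMSO travels with the drug. Could the solvent be responsible? DMSO can affect viability, differentiation and gene expression, but substantial effects generally need concentrations of roughly 0.5–1% or more. Here it is at 0.05% for one day. It would have to shift expression by tens of percent to alter the figure materially, and triple it to explain the result, whereas I would expect a few percent at most. A vehicle control would be the tidier comparator, but I doubt it would move the answer.

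I also wonder whether the protein denominator misleads, because histone deacetylase inhibitors can slow growth or kill cells. Protein is only 10% lower, though, which fits mild growth arrest or cell loss and is just what the adjustment is meant to handle. The saline rinse removes serum protein that could otherwise inflate the denominator, and both assays are in their linear ranges. Even with no adjustment I would get 2.7, so the induction cannot be a product of dividing by a shrinking number.

I would report a 3.0-fold increase in protein-normalised luciferase activity relative to untreated cultures, after 24 hours with the compound at 5 µM.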